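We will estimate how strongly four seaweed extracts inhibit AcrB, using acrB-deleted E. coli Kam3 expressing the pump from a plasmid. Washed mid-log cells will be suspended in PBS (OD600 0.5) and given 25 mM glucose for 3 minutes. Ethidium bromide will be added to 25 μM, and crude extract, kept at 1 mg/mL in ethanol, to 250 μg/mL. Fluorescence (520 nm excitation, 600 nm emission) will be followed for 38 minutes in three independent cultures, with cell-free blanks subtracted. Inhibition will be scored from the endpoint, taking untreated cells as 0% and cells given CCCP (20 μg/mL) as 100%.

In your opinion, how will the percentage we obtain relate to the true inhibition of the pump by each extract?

The dilution deserves a look first. Reaching 250 μg/mL from a 1 mg/mL stock makes the extract a quarter of the final volume, so those cells will sit in 25% ethanol. A percent or two is usually tolerable, but 25% for 38 minutes will permeabilise E. coli membranes and collapse much of the proton gradient that drives AcrB. Ethidium will enter, bind nucleic acids and fluoresce whether or not the extract contains an inhibitor. Your untreated cells lack this solvent, and cell-free blanks cannot correct for an effect on cells.

Lipophilic seaweed compounds could also make membranes leaky. That is plausible at 250 μg/mL, but here it would probably be secondary to the ethanol. Subtracting a matched vehicle control would not rescue the assay, because little working efflux would remain to inhibit.

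I expect the percentages to greatly overstate true inhibition, with even inactive extracts scoring near or above 100%, since permeabilised cells can take up dye faster than CCCP-treated ones. The ranking of the four would also be unreliable.

Remake the stocks at 25 mg/mL or more, in DMSO if necessary, so that solvent is at most 1%, and match it in the 0% and CCCP controls. Then test each extract on Kam3 carrying empty vector and check membrane integrity, for example by ATP leakage. A real inhibitor should raise fluorescence in pump-expressing cells towards the empty-vector level, with little effect on the empty-vector cells themselves.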